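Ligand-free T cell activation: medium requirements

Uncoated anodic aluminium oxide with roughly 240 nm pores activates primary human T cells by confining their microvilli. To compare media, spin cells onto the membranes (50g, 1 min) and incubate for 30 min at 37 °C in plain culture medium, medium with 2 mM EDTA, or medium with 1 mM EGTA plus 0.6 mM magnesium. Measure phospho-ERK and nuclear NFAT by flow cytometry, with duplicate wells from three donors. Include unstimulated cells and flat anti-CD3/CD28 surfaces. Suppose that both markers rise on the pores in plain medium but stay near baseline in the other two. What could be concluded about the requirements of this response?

The signal begins with cells reaching the membrane and inserting microvilli into its pores. Chelation could conceivably remove that stimulus and so mimic a signalling requirement. To explain baseline readings, however, it would have to prevent nearly all insertion. Microvilli are pre-existing, actin-supported structures that generally persist during brief handling in calcium-free or EDTA-containing buffers. The spin brings cells to the surface in every medium, and the EGTA condition retains magnesium to support integrin adhesion. Contact may change somewhat, but wholesale loss of confinement is unlikely.

Next comes the fate of the ions. EDTA binds both calcium and magnesium, whereas EGTA strongly prefers calcium. In an RPMI-type medium, with roughly 0.4 to 0.8 mM calcium depending on serum, 1 mM EGTA leaves little free calcium and ample magnesium. A calcium-rich medium could exceed its capacity, but that would tend to preserve the response, so it cannot explain the loss seen here.

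Finally, cells must leave the membrane to be stained and counted. Firmly attached, activated cells could be left behind, and ERK phosphorylation and nuclear NFAT can decay before fixation. To create this pattern, those losses would have to erase the responders selectively in both chelator conditions. Chelators generally ease detachment, so recovery bias is more likely to understate the plain-medium response. The rise in that medium also shows that both signals can survive processing.

The supported conclusion is that pore-induced ERK phosphorylation and NFAT nuclear entry at 30 minutes require extracellular calcium, and that magnesium cannot substitute. Calcium dependence is expected for NFAT through calcineurin, so the ERK result is the more informative, especially if anti-CD3/CD28 still raises phospho-ERK in EGTA. Calcium influx is a likely explanation, although the comparison does not identify a channel or the precise calcium-dependent step, or establish whether magnesium is also needed.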